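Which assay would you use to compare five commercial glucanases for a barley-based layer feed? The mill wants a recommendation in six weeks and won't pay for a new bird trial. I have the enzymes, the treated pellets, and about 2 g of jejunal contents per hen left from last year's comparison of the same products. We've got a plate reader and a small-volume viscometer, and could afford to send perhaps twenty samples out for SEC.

I'd put the treated pellets through a simulated digestion and measure extract viscosity. That tests what the mill is buying: the ability to thin its barley at the commercial dose, after pelleting and gastric acid.

As a starting point, incubate 2 g of ground pellets in 6 mL of pepsin solution at pH 3 and 40°C for 45 minutes, then bring to pH 6.5 and 8 mL with bicarbonate and pancreatin for another hour or two. Spin at 10,000 g for 5 minutes and read immediately at 40°C and a fixed shear rate. Keep timings identical, as the enzymes carry on working. Run all five on three separate days alongside enzyme-free pellets, first adjusting the liquid so that this control is clearly viscous.

If the pellets are also last year's, ask for a fresh batch, or dose untreated feed yourself and check pelleting survival separately. An azo-barley glucan assay on the plate reader suits that, comparing each product before and after pelleting, but activity alone ranks products poorly.

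I wouldn't rank on the jejunal contents, because a year's storage, thawing and residual enzyme can change both viscosity and molecular weight unequally between products. Freezing alone can hide beta-glucan viscosity, making every product look effective. If you use them as supporting evidence, read all supernatants, including any enzyme-free controls, before and after heating (sealed, 80°C for 10 minutes, then cooled). This probably redissolves beta-glucan, but can't undo degradation and may not match fresh values.

Save SEC for fresh extracts, promptly boiled, if the leaders are close. Recommend on cost per tonne for a comparable viscosity reduction, cross-checked against any fresh readings or performance records from last year.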